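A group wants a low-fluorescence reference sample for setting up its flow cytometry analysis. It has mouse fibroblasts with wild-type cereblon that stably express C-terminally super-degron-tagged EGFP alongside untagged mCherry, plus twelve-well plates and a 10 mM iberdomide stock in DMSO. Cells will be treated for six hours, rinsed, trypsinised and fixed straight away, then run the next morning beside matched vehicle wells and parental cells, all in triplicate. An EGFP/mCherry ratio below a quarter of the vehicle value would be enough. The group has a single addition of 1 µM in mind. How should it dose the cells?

Mouse cereblon is the most plausible reason these cells might stay bright. It differs from the human protein at the surface that recruits zinc-finger substrates, which is why thalidomide and lenalidomide work poorly on their usual targets in mice. That weakens recruitment without necessarily abolishing it for every drug and tag, however. Iberdomide binds cereblon much more tightly than those drugs, and the super-degron is engineered for efficient recruitment, so the pairing has a reasonable prospect of clearing enough EGFP. Falling short remains a risk, but the group needs only a reduction beyond 75%, and the planned run measures that directly. A pilot would cost about as much as the experiment, and humanising cereblon far more.

There is little reason to alter the concentration or schedule. Iberdomide is a molecular glue, so the high-dose hook effect of bifunctional degraders is not expected, and 1 µM is well above the concentration needed to engage cereblon. Degradation does not consume the drug, and six hours is too short to warrant replenishing it. EGFP's normally long lifetime is no obstacle, because the tag sends existing protein to the proteasome.

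The signal also has little chance to recover after rinsing, since the cells are fixed straight away and cannot make new EGFP overnight. Fixation may alter fluorescence, but the matched vehicle wells undergo the same handling. Untagged mCherry accounts for expression differences, and parental cells establish the autofluorescence floor. The only practical wrinkle is that a 1 mL well would need 0.1 µL of stock, which is too little to pipette reliably.

The group should use its single 1 µM addition for six hours. Dilute the stock 1:100 in medium to give 100 µM, then add 10 µL per 1 mL of final well volume. Prepare the vehicle the same way, so that both contain 0.01% DMSO.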